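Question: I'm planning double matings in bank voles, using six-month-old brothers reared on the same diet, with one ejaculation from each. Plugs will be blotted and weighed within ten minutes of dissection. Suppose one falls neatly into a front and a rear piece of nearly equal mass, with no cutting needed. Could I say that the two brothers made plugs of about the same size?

Best answer: You have two sources and two fragments, and are pairing them off because the numbers match. But anything that fuses and then cracks once gives two fragments, whatever the proportions that went in. Their sizes tell you where the crack ran.

For bank voles, the front piece, at the cervix, can be a blend of both males, and the rear piece only a portion of the second male's output. Equal halves could then mean that the second brother supplied well over half of what you recovered. The first brother's original plug might have been any size, since you don't know how much was dislodged. You could be declaring two quite different males alike.

So no: even an effortless separation need not be a separation by male. Write down both masses, their positions and the sum, but leave each brother's plug mass missing and count the case among your reported exclusions. Then give them a week or more to recover, mate each alone with his own female, and compare those plugs.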